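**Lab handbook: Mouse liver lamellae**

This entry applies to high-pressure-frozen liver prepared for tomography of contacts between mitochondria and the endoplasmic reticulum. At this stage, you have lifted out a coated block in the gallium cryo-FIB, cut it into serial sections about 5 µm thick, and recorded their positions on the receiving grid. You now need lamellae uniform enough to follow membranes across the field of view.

The essential rule is to protect each section's top before polishing its leading face. Slicing exposes new tops that the block's coating never covered. All settings below are starting values.

1. Confirm that every section is firmly attached, so that none shifts during milling.
2. **Cap the tops with organometallic platinum for about 20 seconds**, holding the grid perpendicular to the gas injector. Without this cap, even a weak polishing beam leaves grooves, probably by transferring the top's roughness into the face.
3. Set the grid perpendicular to the ion beam and polish each face through the cap. Use a cleaning cross-section at 30 kV and 1 nA, with a depth of about 4 µm. Rough faces coat with gaps even when platinum arrives head-on, and gaps produce the thickness streaks called curtains.
4. Examine the faces now, because the next layer will inherit their defects. If you see grooves, check the cap before reducing the current.
5. Return to a milling angle of about 10° and coat the faces for about 60 seconds, since the thinning beam enters there.
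6. Mill to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA, and 500 nm at 0.1 nA. Falling currents give finer control.
7. Finish to 150–200 nm at 50 pA, overtilting by 0.4–0.8° so that the rear thins evenly.
8. Look for a void-free platinum band by cryo-TEM. Streaks that begin at gaps indicate faulty face preparation or coating.

Support for this procedure is qualitative, comes from plant roots on one instrument, and is mixed elsewhere. Verify it on an expendable liver section, adjusting deposition times until the cap outlasts polishing and a thin front layer outlasts thinning. You need access to both surfaces, and badly vitrified tissue will not be rescued.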